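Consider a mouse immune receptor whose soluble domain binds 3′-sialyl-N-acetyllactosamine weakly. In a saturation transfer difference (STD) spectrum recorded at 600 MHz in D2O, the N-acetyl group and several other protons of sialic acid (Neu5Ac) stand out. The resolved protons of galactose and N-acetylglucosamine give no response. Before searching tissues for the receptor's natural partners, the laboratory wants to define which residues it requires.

It is tempting to name Neu5Ac as the whole motif. However, galactose can bind through O4 and C6, whose nearby protons lie in a crowded region, while H1 and even the linkage proton H3 remain silent. Such a residue can form roughly a third of the interface.

Small contacts count because losing 1.4 kcal/mol raises Kd about tenfold. With excess ligand, occupancy is [L]/([L] + Kd). At 2 mM, an illustrative change in Kd from 5 to 50 mM lowers occupancy from 29% to 4%. The requirement must therefore be tested directly.

1. Calculate STD = (Ioff − Ion)/Ioff from the off-resonance and on-resonance intensities of resolved protons. Mark overlapped protons as undetermined.
2. Run the decisive comparison of the parent, 6′-sialyl-N-acetyllactosamine and 2-O-methyl-α-Neu5Ac. Keep conditions identical, starting with 25–50 µM protein, 1–2 mM ligand, 2 s saturation and 285–288 K.
3. Consider putting both isomers in one tube, where the parent serves as a positive control. Their Neu5Ac equatorial H3 shifts tell them apart. Repeat a silent isomer alone, because competition can mask it.
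4. Read the three results together. If all bind, Neu5Ac suffices, though affinities may differ. If only the parent binds, galactose and its linkage probably matter. If the isomer alone fails, suspect a steric clash. If the glycoside alone fails, suspect additional contacts that either linkage allows.
5. Verify the interpretation through competition, affinity measurements or a structure of the complex. Loss of signals with a folded, site-blocking mutant supports specific binding.

Describe a negative as no detectable binding at the stated concentration. Tight ligands that dissociate slowly can also be silent and need another assay. The evidence for hidden requirements is narrow and does not establish their frequency, so let the comparison decide for this receptor.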